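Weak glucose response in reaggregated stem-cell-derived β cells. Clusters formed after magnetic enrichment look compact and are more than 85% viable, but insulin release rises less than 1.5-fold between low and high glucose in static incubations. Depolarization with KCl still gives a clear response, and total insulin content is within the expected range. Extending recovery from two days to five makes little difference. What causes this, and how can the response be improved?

The likeliest cause is metabolic immaturity, which is common in stem-cell-derived β cells. Normal insulin content and a clear KCl response show that storage and exocytosis work, placing the problem in glucose sensing. Sorting injury should have eased by day five.

First rule out high basal secretion, which flattens the ratio and is the easiest cause to fix. Move clusters to about 5.5 mM glucose overnight, wash well, and preincubate for one to two hours in Krebs buffer with 2.8 mM glucose and 0.1 to 0.2% BSA. Then expose the same 20 to 30 clusters to 2.8 mM glucose, 16.7 mM glucose and 30 mM KCl for 30 minutes each, in triplicate. Express release as a percentage of content, since basal values much above 1 to 2% suggest leakiness or carryover.

In that run, include intact clusters, unsorted reaggregates and, if available, primary islets. If all the stem-cell groups respond poorly, work on maturation. Allow another two to four weeks, preferably before sorting, in serum-free medium with about 5.5 mM glucose and no ALK5 inhibitor, which can suppress function at this stage. A response to 100 µM tolbutamide at low glucose supports a metabolic limitation upstream of the KATP channel. A large fall in basal release with 250 µM diazoxide suggests that the cells are already firing at low glucose, another immature trait.

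If only the enriched clusters fail, you have probably removed the α cells that sustain β cell cAMP. Rescue with 10 nM exendin-4, added at both glucose concentrations, supports this, and mixing back 10 to 20% α cells may help. If it doesn't and you used CD26 depletion with CD49a capture, stain for somatostatin and C-peptide, since δ cells come through in some preparations and can dampen secretion. If both reaggregated groups fail, shorten the digestion and use about 1,000 cells per microwell, aiming for 100 to 150 µm clusters to avoid hypoxia.

A reproducible two- to threefold response is a reasonable target. If you remain below it, try perifusion before reworking the differentiation, because static incubations can hide a brief first phase.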